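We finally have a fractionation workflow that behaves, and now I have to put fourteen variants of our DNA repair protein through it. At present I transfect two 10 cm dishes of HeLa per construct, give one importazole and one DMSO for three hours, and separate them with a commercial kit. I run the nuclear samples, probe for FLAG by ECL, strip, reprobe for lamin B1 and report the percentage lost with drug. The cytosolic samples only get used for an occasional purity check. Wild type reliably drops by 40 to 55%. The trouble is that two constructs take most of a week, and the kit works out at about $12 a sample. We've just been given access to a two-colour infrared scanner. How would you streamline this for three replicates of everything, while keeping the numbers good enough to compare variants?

I'd move to six-well plates and read FLAG and lamin B1 together on the infrared scanner, which eliminates stripping. Transfect one well per construct and split it into two the next day, so drug and DMSO share a transfection. Keep your working kit, scaled to about a sixth of the volume, which should cost roughly $2 a sample.

First confirm that wild type still drops by 40 to 55% at that scale, and run a dilution series to establish the linear range. Use low-fluorescence PVDF or nitrocellulose and primaries from different species, with FLAG at 800 nm and lamin at 700 nm.

Then run seven variants, wild type and a non-nuclear FLAG control with the same promoter per batch. That is eighteen samples, fitting one 20-well gel per fraction with pairs adjacent. Six batches give three independent replicates, feasibly in three weeks. Reshuffle the variants between batches.

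Do run every cytosol, for FLAG and GAPDH as well as purity. Importazole can lower transiently expressed protein levels within three hours, so nuclear loss alone can overstate the import defect. This isn't universal and the control may not track your variants, so save a tenth of each cell suspension before fractionating and blot that too.

Calculate the drug to DMSO ratio of lamin-normalised nuclear FLAG, and divide by the same ratio for GAPDH-normalised cytosolic FLAG. Values reproducibly below one indicate impaired import, provided nuclear signal is well above background and the control shows no similar nuclear loss. Compare log ratios with wild type, accounting for batch. Three replicates should reveal large differences, but probably not ten percentage points.

If the small pellets prove inconsistent, move up to 6 cm dishes.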